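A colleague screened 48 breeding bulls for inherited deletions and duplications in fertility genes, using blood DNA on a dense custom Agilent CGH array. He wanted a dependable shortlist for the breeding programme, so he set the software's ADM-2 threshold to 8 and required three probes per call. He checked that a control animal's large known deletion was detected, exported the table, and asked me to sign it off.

I would rerun this, because it may lack half the real variants or more. ADM-2 rewards length as well as depth, so threshold 8 discards short real events while admitting long, faint artifacts. The large control would have passed any setting.

Use threshold 6, with centralization and GC correction enabled and Fuzzy Zero disabled. Accept two probes or more with an absolute mean log2 ratio over 0.3. Then remove calls unless at least a third of their probes, or two in a three-probe call, reach +0.5 for gains or −0.8 for losses. Faint artifacts rarely get that far. Neither do mosaic changes, so this applies only to non-mosaic animals.

Two people should examine each bull's plots, uncalled targets included, and judge candidates against flanking probes and noise. Confirm the shortlist by qPCR.

The cutoffs rest on limited human data. Before adopting them for cattle, check which confirmed small variants and refuted calls survive, and loosen them if real ratios fall short.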